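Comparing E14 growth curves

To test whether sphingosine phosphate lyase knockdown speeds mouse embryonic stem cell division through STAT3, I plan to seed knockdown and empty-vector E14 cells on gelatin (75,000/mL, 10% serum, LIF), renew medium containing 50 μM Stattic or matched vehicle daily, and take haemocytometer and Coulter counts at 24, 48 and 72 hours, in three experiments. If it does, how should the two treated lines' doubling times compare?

If knockdown speeds division through STAT3, selective inhibition should remove that advantage and bring the two doubling times together. Suppose, though, that the vehicle cultures grow well, both counting methods agree, and the experiment still misleads. None of those checks establishes that Stattic leaves living, dividing cells to compare.

The main risk is the dose. Stattic is a thiol-reactive electrophile that attacks glutathione and proteins besides STAT3, and it kills many cultured lines at roughly 2–10 μM over a day or more. Serum will absorb some, but it would have to neutralise well over 90% of a 50 μM dose to make it plausibly tolerable. That is unlikely with 10% serum, sparse cells and daily renewal. Both lines will probably round up and detach within the first day. Coulter counts may still register dead cells and fragments, so similarly low counts could be mistaken for abolition of the growth advantage.

A second risk is that E14 cells in serum and LIF rely on STAT3 for self-renewal. Even selective inhibition can start differentiation within 72 hours and alter the cell cycle. This matters at a tolerated dose, but at 50 μM death should come first.

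The treated lines will therefore most likely have no meaningful doubling times, because both will decline whether or not the hypothesis is true. First titrate Stattic from roughly 0.25 to 5 μM, measuring STAT3 Tyr705 phosphorylation, viability including floating cells, and OCT4 or colony morphology. If no dose inhibits STAT3 while sparing the cells, use inducible STAT3 depletion or a JAK inhibitor. Under those conditions, STAT3 dependence would appear as a greater slowing of the knockdown line, bringing its doubling time close to that of the treated control.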